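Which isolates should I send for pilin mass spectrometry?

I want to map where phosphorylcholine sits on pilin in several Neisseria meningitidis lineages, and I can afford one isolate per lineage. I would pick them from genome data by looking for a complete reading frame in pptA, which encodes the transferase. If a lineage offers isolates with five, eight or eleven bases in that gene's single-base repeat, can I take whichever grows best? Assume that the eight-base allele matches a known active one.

Take an eight-base isolate and confirm that it makes pilin. In meningococci, PptA with eleven bases adds no detectable phosphorylcholine even though the frame is intact. Choosing by frame alone could waste your slot and make a whole lineage appear unmodified, so mark eleven OFF.

Whether five works remains an open question. Before using it, blot denatured protein from a few independent isolates for phosphorylcholine, with active and frameshifted controls, pilin confirmed and the repeat resequenced. Accept five only if the controls behave and the modification is consistently present. Otherwise, stay with eight.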